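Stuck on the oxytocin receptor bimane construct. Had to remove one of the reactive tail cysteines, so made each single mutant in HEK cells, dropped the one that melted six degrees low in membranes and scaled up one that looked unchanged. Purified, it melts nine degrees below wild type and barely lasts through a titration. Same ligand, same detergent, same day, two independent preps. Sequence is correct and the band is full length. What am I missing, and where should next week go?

My best bet is that you removed a palmitoylation site, whose loss the bilayer can mask and detergent exposes. The replacement residue itself is the other suspect. Next week goes like this:

1. Bring back the discarded mutant, since the ranking can reverse after purification. Purify wild type and both single mutants at small scale, and choose by heated FSEC in the final detergent with matched ligand and CHS.
2. Run acyl-biotin exchange and trial bimane labelling on all three. Membrane melting can't identify the acylated cysteine, so confirm it by tandem MS, omitting reduction and alkylation to preserve the thioester. Ideally keep the acylated cysteine and remove the free one, trying alanine or leucine there.
3. Move some current mutant into nanodiscs straight after elution, with CHS and ligand throughout purification. If it survives a titration, you can use it.

Failing that, keep both cysteines, label briefly on ice and measure the tail background separately. Before scaling up again, check that your choice stays active through a full titration.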